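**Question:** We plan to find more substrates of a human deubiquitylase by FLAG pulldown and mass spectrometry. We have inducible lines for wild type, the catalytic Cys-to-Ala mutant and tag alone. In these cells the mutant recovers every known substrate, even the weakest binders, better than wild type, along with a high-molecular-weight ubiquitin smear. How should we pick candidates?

**Best answer:** The customary choice is enrichment in mutant over wild type, which makes one property the price of admission. Such rules lose real cases when a class of them lacks that property. UCHL3's inactive mutant, for instance, loses the substrate Ku80, probably because free ubiquitin plugs its active site.

That problem requires a mutant that fails to trap. Yours traps even your least convenient known substrates, in the cells you will use, and the smear fits with retained conjugates.

So use the mutant as your main bait. Start with twofold enrichment over tag at a 5% false discovery rate, normalise to bait abundance, and pick the proteins most enriched over wild type.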